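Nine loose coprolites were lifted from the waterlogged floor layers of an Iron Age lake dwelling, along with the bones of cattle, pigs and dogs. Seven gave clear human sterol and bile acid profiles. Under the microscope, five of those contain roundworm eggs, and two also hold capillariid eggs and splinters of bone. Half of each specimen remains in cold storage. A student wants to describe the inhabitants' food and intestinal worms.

**1. Can the seven be counted as human?**

They can only provisionally. Dogs lived here, and a coprolite with clean human lipids can be rich in dog DNA, so the student could credit people with a dog's meals and worms. Shared food or dogs eating human faeces might explain such conflicts, but the cause and frequency are unknown. She should check host DNA in all seven, starting with the two bony ones. An ordinary appearance does not clear the others.

**2. How should she check?**

She should bead beat about 0.25 g of each interior for 15 minutes and digest it overnight with proteinase K at 35°C. To remove inhibitors, she centrifuges it in binding buffer at 4°C for 6–24 hours until clear, then purifies the DNA on silica.

Next she shotgun sequences roughly 2–4 million reads per library, deduplicates those of at least 24 bases, and assigns them by lowest common ancestor against a broad database including dog, human and livestock. She reports dog reads (D), human reads (H) and D/(D+H). No cutoff is validated, so she compares these with blanks, surrounding sediment and securely attributed coprolites.

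Finally, she checks each candidate host's reads for short fragments and terminal C-to-T damage, and considers eaten dog meat or later contamination. Gut microbiome composition provides another check.

**3. What may she then conclude?**

Where lipids and authenticated DNA agree, she can name the producer. Where dog DNA dominates, she reports the conflict, calls the specimen possibly canine and removes it from the human counts. Without usable DNA, she writes "human-like lipid profile, producer unconfirmed."

Her egg identifications still show that the parasites were present locally, even if sequencing misses them. Capillariid eggs may simply have passed through with food, whoever ate it.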